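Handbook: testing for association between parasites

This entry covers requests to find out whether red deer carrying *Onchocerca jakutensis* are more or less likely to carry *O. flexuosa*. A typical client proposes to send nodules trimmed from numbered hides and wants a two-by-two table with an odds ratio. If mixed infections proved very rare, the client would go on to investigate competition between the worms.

Skinning sorts red deer nodules by species, with *O. jakutensis* adhering to the hide and *O. flexuosa* staying on the carcass. The evidence is what has been seen on skinned animals, rather than paired counts.

1. Arrange sampling at skinning. From its hide alone, a deer with both parasites is liable to be scored as having one, which would look like competition.
2. Search every inner hide at the lower back and thighs, to score *O. jakutensis*.
3. Search every carcass over the thighs and the fascia between shoulder blades and sacrum, to score *O. flexuosa*. Keep the effort equal, since looking harder at hide-positive deer would itself create an association.
4. Identify the worms by microscopy and nd5 sequencing, as sequencing can uncover a missed infection.
5. Label the table "detected" and "not detected", because some *O. flexuosa* infections yield no nodules.
6. Calculate the odds ratio as (both × neither)/(*O. jakutensis* only × *O. flexuosa* only). Admit only deer searched on both surfaces, and treat *O. flexuosa* status as missing for hide-only submissions.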